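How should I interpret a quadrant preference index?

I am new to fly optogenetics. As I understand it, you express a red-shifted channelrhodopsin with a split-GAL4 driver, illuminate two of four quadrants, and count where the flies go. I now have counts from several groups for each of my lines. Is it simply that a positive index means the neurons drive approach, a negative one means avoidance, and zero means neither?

Best answer: Those counts come from two things acting together: the flies' response to the light itself and their response to having the neurons activated. Your reading assumes the first is zero. Yet empty split-GAL4 controls, which carry the effector and hemidrivers without enhancers, can repeatedly choose red light. Empty conventional GAL4 controls may show no such tendency, so they cannot stand in.

Cross the matching empty split driver to your effector stock. Alternate control and experimental groups within sessions, keeping rearing, retinal and lighting equal. Score each group as (lit − dark) / total, then subtract the control mean from the experimental mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n is its number of groups.

Interpret the sign of that difference when it is reliable, allowing for the number of lines tested. If controls hypothetically scored +0.25, a line at zero would have an effect of −0.25, pointing to avoidance.

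No universal offset has been established, so measure your own. Until then, report only where the flies went.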